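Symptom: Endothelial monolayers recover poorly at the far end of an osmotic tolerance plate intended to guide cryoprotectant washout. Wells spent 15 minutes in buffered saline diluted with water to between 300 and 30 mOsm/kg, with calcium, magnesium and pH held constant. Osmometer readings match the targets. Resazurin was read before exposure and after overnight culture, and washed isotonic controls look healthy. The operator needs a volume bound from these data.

Assessment: The usual approach reads a volume bound from one series, which can mislead when a solute is added to shrink cells. Sucrose may damage adherent endothelium more than NaCl at equal nominal osmolality. Since laboratories differ on this, check any shrinkage bound with matched series of both and adopt a value that each supports.

This plate, however, was made by dilution with water. The cells swelled, and there is no concentrated sugar or salt whose identity could shift the curve. Poor recovery at the dilute end is the expected response, and the single series can be analysed as it stands.

Action: Compute each well's final signal over its initial signal and scale it to the isotonic controls. Plot this yield against measured osmolality, and select a value comfortably on the isotonic side of the decline. Divide isotonic osmolality by it to obtain the maximum relative osmotically active volume. A choice of 150 mOsm/kg, for example, permits a doubling. Record this as a swelling bound only, and verify it in the actual washout.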